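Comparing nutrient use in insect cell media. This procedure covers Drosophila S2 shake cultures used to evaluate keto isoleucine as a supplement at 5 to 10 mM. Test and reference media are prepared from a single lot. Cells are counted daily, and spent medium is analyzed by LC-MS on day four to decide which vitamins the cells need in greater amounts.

Normally one lot analysis supplies every starting concentration. Here that can inflate uptake, because keto isoleucine may deplete over half the riboflavin before seeding.

1. Measure riboflavin in each finished medium against a labeled standard, because the loss is poorly characterized and unconfirmed in insect media.
2. Never substitute thiamine as an indicator, since it forms adducts without appreciably declining.
3. Calculate uptake from each medium's own baseline, subtracting losses in cell-free flasks, so that only cellular use counts.
4. Replace missing riboflavin, reassay and repeat, because a shortage could masquerade as a supplement effect.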